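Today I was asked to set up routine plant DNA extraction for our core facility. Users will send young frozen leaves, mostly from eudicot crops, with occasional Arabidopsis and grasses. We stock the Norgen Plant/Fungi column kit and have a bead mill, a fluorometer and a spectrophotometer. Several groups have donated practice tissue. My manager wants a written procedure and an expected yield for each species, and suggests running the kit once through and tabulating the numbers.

A quick table made with the standard protocol could label some crops as poor DNA sources when the 65°C lysis is what holds them back. With this CTAB kit, young eudicot crop leaves tend to yield about one and a half times as much at room temperature, and squash about triple. Heat may bring more polysaccharides into solution and so weaken column binding, although that is only a hypothesis.

My draft for those crops will therefore be unheated. I will mill up to 100 mg of frozen leaf to fine powder, add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds. The tubes will sit at about 25°C for 10 minutes and get two or three inversions. I must check that our bench is warm enough to keep CTAB in solution. After mixing in 100 µL Binding Buffer I, I will ice them for 5 minutes, run the filter columns for 2 minutes at 20,000 × g, and return to the printed instructions.

I cannot apply that to everything. Arabidopsis will probably be indifferent, and grasses may do worse, so grasses stay at 65°C initially. The same goes for any SDS-based replacement kit, which I can identify from its safety data sheet.

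Since the guidance comes from just one laboratory, the donated tissue will go toward checking it. For each species I need about ten powders, each divided equally between the two temperatures. Fluorometry will give me the fold change, exp(mean(ln(unheated yield / heated yield))), and I will use a separate Wilcoxon signed-rank test per species so that reversals stay visible. I also want A260/A230 around 2.0–2.2 and intact high-molecular-weight bands.

The finished table will give a lysis temperature beside each expected yield, and we will still measure every eluate before diluting it.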